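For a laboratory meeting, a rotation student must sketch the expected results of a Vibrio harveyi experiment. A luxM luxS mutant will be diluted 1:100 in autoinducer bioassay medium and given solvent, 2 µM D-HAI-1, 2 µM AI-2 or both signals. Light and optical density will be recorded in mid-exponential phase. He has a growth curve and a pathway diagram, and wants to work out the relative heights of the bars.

The heights follow from how light is controlled. Three receptors phosphorylate one relay, so write their total input schematically as

K = kN(1 − iN) + kQ(1 − iQ) + kS(1 − iS).

Each k is the activity of empty LuxN, LuxPQ or CqsS, and each i is the fraction inhibited by HAI-1, AI-2 or CAI-1, respectively. High K keeps LuxR low.

Adding HAI-1 removes only part of one term. The remainder can keep LuxR too low for much light, so there is no reason to give each signal a sizeable share of full brightness. Nor can kinase inhibition or exoprotease output supply the light ratio. It must come from luminescence under the same blend of signals.

1. Determine that blend at read time. CqsA is intact, but CAI-1 accumulates mainly around stationary phase, so iS should be small. If unsure, assay fluids collected during growth with signal-specific reporters.

2. Find its match. Cells sensing only HAI-1 resemble the dark luxS cqsA mutant. On a logarithmic axis, draw AI-2 at 100 and HAI-1 near 0.1, with solvent also near the bottom. Draw the mixture at or somewhat above AI-2.

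3. Locate the interaction. Once AI-2 has lowered K, a further decrease can matter. Cross both signals at zero and 0.1–25 µM. Expect an AI-2 plateau above roughly 5 µM, and about a doubling when 0.1 µM HAI-1 joins 0.1–0.25 µM AI-2. This boost also verifies the reagent, which must be the D-isomer.

4. Define R = (light − blank)/optical density. Adding the two separate increments to the baseline gives R(HAI-1) + R(AI-2) − R(vehicle). A mixture above this is more than additive.

5. Read again overnight, when rising iS may make HAI-1 look strong. Test this unconfirmed explanation in a triple synthase mutant with and without a CAI-1 source.

Findings differ among laboratories, so check the sketch against a pilot plate. Do not reuse it for spent medium or receptor mutants.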